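Wash your algae, a marine chemist would think, and whatever you extract afterwards came from inside them. But selenite clings to cell surfaces through saline washes, and the instrument adds it to the internal pool. Any measurement that lumps a thing together with what rests on it will exaggerate how much got in.

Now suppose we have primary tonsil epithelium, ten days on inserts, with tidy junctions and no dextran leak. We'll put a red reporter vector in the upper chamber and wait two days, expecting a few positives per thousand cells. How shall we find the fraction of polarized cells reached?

Think of the whole sheet as one alga. What is its surface selenite? Unpolarized cells, sitting on top. The seal beneath them is perfect, so our quality checks pass, yet they get the dose first and may accept it more readily. Count the uppermost cells and we could announce apical delivery without having reached one polarized cell.

So we stain nuclei, ZO-1 and E-cadherin, and section optically every micrometre or less. Look at each red cell in XZ and YZ. Does it share the junctional belt, or sit above it? Keep two tallies.

And here we part company with the chemist, who wants the outside material washed away. Epithelia can expel infected cells, so our outsider may be yesterday's insider. Before rejecting it, count overlying cells on unexposed inserts, image earlier time points, and look for shed positives in apical washes.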